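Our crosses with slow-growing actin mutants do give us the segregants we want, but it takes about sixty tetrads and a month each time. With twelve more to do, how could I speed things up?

The biggest saving is to run all twelve crosses together, in two batches a week apart, and let selection find the segregants instead of dissecting for them. If you only need the strains, I would switch to random spores and keep tetrads for the difficult crosses.

Mate overnight, select diploids, grow them for a day on rich presporulation medium, and sporulate in 1% potassium acetate with required supplements at 25°C for about five days. Digest with 0.5 mg/ml Zymolyase 100T at 30°C for an hour or so, until vegetative cells have lysed, then vortex or briefly sonicate in 0.1% Triton X-100 until the spores are single. Plate tenfold dilutions at 25°C, selecting for the markers you want.

Surviving diploids carry all those markers too, so include a haploid selection. Canavanine at 60 mg/l in arginine-free medium works if one parent is can1 and the other CAN1, and the SGA mating-type reporter is cleaner if you have it. Use glutamate instead of ammonium sulfate when selecting with G418 or clonNAT. Pick small colonies as well as large, since the fastest growers are enriched for diploids, aneuploids and suppressors. Confirm mating type and genotype, and freeze three isolates per cross. Expect two to three weeks per batch.

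If you need sixty tetrads because the mutant spores mostly die, put ACT1 on a URA3 CEN plasmid into the diploid. Covered segregants should grow much faster if the allele is recessive, so 15 to 20 tetrads may do, with a few extra days on 5-FOA afterwards. Avoid 2-micron plasmids, because excess actin is toxic, and don't add sorbitol to the plates, as many act1 alleles are osmosensitive. Rich medium can itself kill fragile spores, as with the cytokinesis mutant hof1Δ in W303. That may not apply to actin mutants, but it is cheap to split one dissection between YPD and synthetic complete at 25°C and keep whichever recovers more mutants.

If the actin allele is unmarked, putting a drug marker beside it in a shared parent will repay the effort over twelve crosses. Go back to tetrads whenever a genotype fails to appear, since they give much better evidence of synthetic lethality.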